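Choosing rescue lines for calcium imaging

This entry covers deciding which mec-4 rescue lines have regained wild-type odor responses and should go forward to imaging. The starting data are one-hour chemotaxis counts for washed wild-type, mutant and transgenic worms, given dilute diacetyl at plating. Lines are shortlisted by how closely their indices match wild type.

Repeat the assays with a dispersal period before shortlisting any line.

1. Leave all strains on unspotted plates for 15 minutes and verify separation. Washed mec-4 worms clump, so merely restoring a prompt start could mimic olfactory rescue.
2. Apply diacetyl and solvent, so that every line meets a fresh gradient. Discarding origin counts cannot achieve this.
3. Add azide to both spots 5 minutes later to avoid premature trapping.
4. After a shared interval exceeding 2 hours, calculate (odor − control) / (odor + control) from trapped worms alone, since stragglers dilute the index.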